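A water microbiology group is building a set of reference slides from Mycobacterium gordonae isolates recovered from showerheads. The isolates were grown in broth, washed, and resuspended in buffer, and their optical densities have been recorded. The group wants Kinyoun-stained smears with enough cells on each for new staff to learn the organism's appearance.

The usual first attempt is to dry a drop and heat it, perhaps adding albumin as glue. To see why this disappoints, follow a cell from tube to eyepiece. It must be deposited, survive the rinses, and show the stain. For a fixed share of the smear examined, the count is therefore proportional to cells deposited × fraction retained × fraction visibly stained.

Optical density speaks only to the first factor. Heat leaves the second low, even with albumin. UV-C applied afterwards raises it greatly, probably by cross-linking the albumin into a film around the cells, though that mechanism is unproven. The procedure follows from needing both protein and light.

1. Supply the protein. OADC broth already has roughly 0.5% bovine serum albumin, but washing removes it. Try restoring that concentration, and verify that it works for these suspensions.
2. Form a thin film by spreading 30–50 µL over a 1 cm circle and air-drying it thoroughly.
3. Fix it at 65°C for 2 hours.
4. Let UV-C reach it, uncovered and facing upward. Dose is irradiance multiplied by time, so a starting dose of 2.1 J/cm² takes 1,000 × 2.1 ÷ 3.5 = 600 seconds in a 3.5 mW/cm² crosslinker. A germicidal lamp in a closed cabinet requires at least 4 hours.
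5. Apply the Kinyoun stain, still treating the cells as viable.

UV can lower the third factor by weakening acid-fastness, so the best exposure is the shortest that leaves many well-stained cells. Find it with a triplicate time series from one suspension, giving every slide a twin under dark paper. Compare coded counts over 100 fields at 1,000×, because a hazy film can persist without any cells. Dilute suspensions need their own validation.

Finally, a film that traps bacilli also holds debris and contaminants and gives a redder background. With false-positive rates unmeasured, process uninoculated medium and cell-free albumin buffer alongside the isolates.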